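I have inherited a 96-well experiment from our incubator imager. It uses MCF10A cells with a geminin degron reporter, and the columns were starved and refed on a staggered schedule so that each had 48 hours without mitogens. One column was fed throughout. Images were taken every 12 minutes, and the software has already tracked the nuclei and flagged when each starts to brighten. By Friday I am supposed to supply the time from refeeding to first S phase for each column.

In MCF10A cells coming out of starvation, the reporter starts rising about an hour before EdU incorporation is detectable, whereas in cycling cells the two go roughly together. That gap belongs to the cells, so neither this imager nor the staggering removes it. If I just subtract refeeding times from the flags, I will have timed APC/C-Cdh1 inactivation and called S phase early in every starved column.

For Friday I will use flag time + 1 hour − that column's refeeding time. I must say that the hour is provisional, since it has little replication behind it and depends on how onset is detected. The fed column gets nothing added.

Then I need a calibration plate with both conditions and identical software settings. I will film until plenty of cells are entering S phase, give 15 minutes of EdU, fix straight away, and match stained nuclei to tracks. I want over 50 cells per half-hour bin of time since flagging. The time at which median EdU lastingly exceeds that of dim G1 cells replaces my assumed hour, provided it repeats and the fed cells come out near zero.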